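A label adds bulk, charge or stickiness to a molecule, and so can change what that molecule does. Chemists meet this when they dye two peptide building blocks to see how well they mix in fibres. Exchanging the dyes can change the answer, probably because each block is disturbed differently. Using the same labels throughout therefore doesn't guarantee that their effects cancel.

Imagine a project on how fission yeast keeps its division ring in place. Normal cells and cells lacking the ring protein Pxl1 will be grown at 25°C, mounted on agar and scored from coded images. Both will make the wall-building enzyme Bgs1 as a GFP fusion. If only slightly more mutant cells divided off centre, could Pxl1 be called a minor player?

The comparison relies on one label having the same effect in two different settings. GFP takes the place of the dye, and the two strains that of the two building blocks. Normal cells already divide centrally, so any help from the label would show only in the mutant, and an important protein could be dismissed.

Such help does occur. GFP-Bgs1 partly suppresses ring sliding and septation defects in cells without Pxl1, and reportedly eases another ring mutant's troubles. A steadier or more active enzyme might compensate for weak anchoring, though this is unproven.

From these strains, one could say that Pxl1 contributes, naming the background and adding that the effect is probably underestimated. To find its size, repeat the comparison with untagged Bgs1, staining the dividing walls with Calcofluor White. Expect roughly 30% of the mutant's walls to lie more than a tenth of a cell length from the middle, against essentially none in normal cells.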